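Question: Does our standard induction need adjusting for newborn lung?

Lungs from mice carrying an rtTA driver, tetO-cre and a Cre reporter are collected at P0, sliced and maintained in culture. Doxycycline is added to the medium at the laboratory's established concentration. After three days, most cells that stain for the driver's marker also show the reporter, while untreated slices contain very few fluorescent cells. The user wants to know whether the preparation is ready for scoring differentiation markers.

Keep the standard induction and begin scoring. Newborn age becomes a concern when living pups must get doxycycline from a medicated mother, since transfer in milk is probably inadequate. That situation calls for injecting the pups at birth as well as feeding the dam. These slices take up the drug straight from the medium, so milk plays no part, and the staining already shows good coverage with low background. For each differentiation marker, divide the number of labeled cells expressing it by the total number of labeled cells.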